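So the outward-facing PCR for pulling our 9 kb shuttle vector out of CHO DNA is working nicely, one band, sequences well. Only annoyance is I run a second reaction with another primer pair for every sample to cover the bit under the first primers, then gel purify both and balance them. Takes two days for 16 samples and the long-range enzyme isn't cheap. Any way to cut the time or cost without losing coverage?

Try replacing both reactions with one PrimeSTAR GXL PCR using inward-facing primers, with their 5′ ends about 130 bp apart in unique sequence. Besides the short product, this gives the whole circle plus that overlap, so each primer site also appears internally, copied from the vector. That halves your long-range enzyme use and removes the balancing. Other enzymes may not do this, so pilot it on two samples you have already sequenced.

- Per 10 µL, use GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and up to a few nanograms of DNA.
- Run 98 °C for 30 seconds, then 30 cycles of 98 °C for 10 seconds, 60 °C for 15 seconds and 68 °C for 2 minutes. If the long band is weak, titrate the template and extend for longer.
- Gel purify the long band, or try about 0.6 volumes of SPRI beads and check that the short product is gone. With beads, all 16 take around half an hour.
- Trim the terminal primers, merge the duplicated ends, and call each primer site from reads extending past that primer's 5′ end. Confirm mixed calls there independently, since primer sequence could carry over.

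If the pilot disappoints, keep your outward-facing PCR, bead clean it, and replace the second long PCR with a 400 to 600 bp one:

- Place inward-facing primers at least 100 to 150 bp outside the first primer sites. Amplify from the original CHO DNA, because the outward-facing product carries the primer sequences and doesn't span the gap.
- Use an ordinary proofreading enzyme in 10 to 15 µL, with about 30 cycles and a 20 to 30 second extension. Check once that untransfected CHO DNA gives no band.
- Clean the short product enzymatically and send it for Sanger sequencing. If you need minor variants, use 1 volume of beads and add it to the same sample's sequencing library at roughly equal molarity, about 1 part to 18 by mass for 500 bp. Check that your provider doesn't filter out short reads.

Either route should fit into one day. You can also try halving the long PCR volume on a few samples. You lose a second full-length view, which can reveal deletion variants missing a primer site. If those matter, keep the second long PCR for selected samples.

If the vector is episomal, another option is exonuclease V treatment followed by phi29 rolling circle amplification, which covers the whole circle in one reaction. It also amplifies mitochondrial DNA and won't work for integrated copies, so pilot it on two samples before switching.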